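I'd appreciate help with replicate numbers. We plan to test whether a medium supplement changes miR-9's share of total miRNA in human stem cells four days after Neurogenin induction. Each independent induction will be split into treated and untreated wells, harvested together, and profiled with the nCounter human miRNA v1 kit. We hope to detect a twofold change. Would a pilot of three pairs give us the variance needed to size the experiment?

Variation between inductions is the usual worry, but your paired design already allows for it. I am more concerned that your endpoint divides by a total gathered through one recognition process. Such processes can neglect the same sequences every time, giving excellent agreement around a wrong value. In gene copy counting, a variant under a primer can hide one copy, and every repeat returns the same low answer.

Your hidden copy is likely to be miR-124. The v1 kit can miss it while qPCR places it at around four fifths of the miRNA in these neurons, although the evidence is limited and the cause unexplained. Your miR-9 share would then be about fivefold high. Any response of miR-124 to the supplement would be invisible, as would its contribution to the variance, so you would size the experiment for the wrong quantity.

Reserve RNA from all six pilot wells. Because neurons should contain miR-124, measure it by qPCR regardless of its counts, together with two anchors well quantified by both platforms. For each well, calculate anchor counts × 2^(anchor Cq − miR-124 Cq) and average the two estimates. Put that into the table and recompute all shares. Base your provisional replicate number on the corrected paired differences, and budget the same qPCR for every later sample.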